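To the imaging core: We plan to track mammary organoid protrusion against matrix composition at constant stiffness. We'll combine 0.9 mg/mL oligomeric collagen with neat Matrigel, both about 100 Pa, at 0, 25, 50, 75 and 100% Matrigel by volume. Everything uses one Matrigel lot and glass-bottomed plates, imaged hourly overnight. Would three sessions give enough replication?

Reply: Lot variation is the usual threat to replication, but your single lot removes it. What concerns me is that each ingredient enters by displacing the other. A network loses proportionally more stiffness than material when thinned, so equal endpoints can have a weak middle. Your organoids would meet changing mechanics along with changing ligands, and extra sessions would only make you more confident in crediting the ligands.

Expect the storage modulus to hold at 25% Matrigel and drop below both pure gels at 50% and 75%, probably because dilution and poorer fibril connectivity outweigh reinforcement. The evidence is narrow, so your dip may sit elsewhere.

Before booking us, set each formulation in triplicate on a rheometer for 30 minutes at 37 °C and read it at 1 Hz and 1% strain. Plan your replicates around those that match. For the rest, hold final collagen constant using a stronger stock, and measure again, since those gels could come out stiffer.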